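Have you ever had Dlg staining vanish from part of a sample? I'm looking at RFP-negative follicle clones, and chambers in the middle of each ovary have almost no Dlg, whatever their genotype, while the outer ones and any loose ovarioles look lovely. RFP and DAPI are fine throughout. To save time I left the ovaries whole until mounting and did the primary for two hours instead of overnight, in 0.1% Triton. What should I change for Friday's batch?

This looks like poor antibody penetration. Whole ovaries are tightly packed and wrapped in muscle, so two hours in mild detergent only stains the outside. DAPI is small and RFP needs no antibody, which is why both look fine throughout.

For Friday, the main change is to open the ovaries before fixing. Comb the ovarioles apart gently with needles, leaving them joined at the posterior for easy handling. Fix in 4% formaldehyde for 15 to 20 minutes, wash in PBS with 0.3% Triton, and block for 30 to 60 minutes. Go back to overnight primary at 4°C at your usual dilution, then give the secondary two hours at room temperature, with three or four 15 minute washes after each. Keep the Triton at 0.3% and rock the tubes, with about ten pairs in 300 µl so that they move freely.

If it has to be done in one day, separate the ovarioles fully by gently pipetting with a 1000 µl tip after fixation, and give the primary three to four hours at room temperature. Rinse the tip in blocking solution first so that they don't stick. Should any clumps still have pale centres, break them up further and run the secondary overnight as well.

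You can still use the outer chambers and loose ovarioles from this batch, provided the RFP-positive cells beside each clone show crisp lateral Dlg. Choose them on that basis before looking at the clone, so that poor staining isn't mistaken for a phenotype.

Avoid pipetting unfixed ovaries, since damaged follicle cells can look healthy yet lose both their nuclear marker and Dlg, mimicking a mutant clone. If a clone lacks Dlg, look for its twin spot, and suspect damage if it has residual RFP or the adjacent nurse cells are dim.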